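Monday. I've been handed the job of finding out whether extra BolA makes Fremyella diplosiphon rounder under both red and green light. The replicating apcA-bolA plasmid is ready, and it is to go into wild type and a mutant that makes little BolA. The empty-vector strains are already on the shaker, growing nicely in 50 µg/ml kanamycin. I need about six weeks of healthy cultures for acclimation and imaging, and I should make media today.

My instinct is to make everything at 50, but that only tells me what cells tolerate without extra BolA. Stronger selection probably favors more plasmid copies, and too much BolA kills. That mechanism is unproven, but I should plan for a working dose around tenfold lower.

I'll start wild type at 3.5 µg/ml, regard that as its likely ceiling, and keep a spare at 2. I have no established plate dose, so I'll pour some low-dose plates too.

The mutant may have more headroom, so each host gets its own series: 50, 25, 12.5, 6.3, 3.1 and 1.6, alongside plasmid-free cells.

What if the mutant looks fine at 25? I mustn't trust that yet, because a first flask can grow at about four times the dose that lasts. I'll decide after several subcultures, pelleting a sample each time and counting blue or pink supernatant as lysis.

If plasmid-free cells survive my chosen dose, I'll stick to early passages and verify the plasmid frequently. Before imaging, I need a BolA immunoblot against empty-vector controls grown at the matching dose.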